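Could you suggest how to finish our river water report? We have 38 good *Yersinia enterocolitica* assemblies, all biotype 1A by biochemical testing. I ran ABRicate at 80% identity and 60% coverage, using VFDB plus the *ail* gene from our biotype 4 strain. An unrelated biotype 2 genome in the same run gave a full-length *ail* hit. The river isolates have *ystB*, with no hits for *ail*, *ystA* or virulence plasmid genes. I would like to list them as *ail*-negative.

Go ahead and list them that way. VFDB screening at those settings can miss every *Y. enterocolitica ail* carrier while finding other genes, probably because its reference comes from another species. Such negatives need a same-species control and confirmation by annotation. Your database, however, contains this species' own *ail*, and your biotype 2 genome shows that the search detects it.

Report that *ail* was not detected in any of the 38 isolates. Give the database version, added reference, thresholds and control result, and avoid equating a negative with harmlessness.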